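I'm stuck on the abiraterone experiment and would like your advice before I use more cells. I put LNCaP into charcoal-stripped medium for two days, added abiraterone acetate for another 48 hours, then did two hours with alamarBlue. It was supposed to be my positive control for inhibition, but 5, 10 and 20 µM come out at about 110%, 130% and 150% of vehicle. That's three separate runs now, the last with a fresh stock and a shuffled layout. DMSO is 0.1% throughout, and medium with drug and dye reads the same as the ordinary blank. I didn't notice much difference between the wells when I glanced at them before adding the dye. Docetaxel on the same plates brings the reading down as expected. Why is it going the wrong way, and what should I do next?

Most likely each cell is reducing more dye. In androgen-starved monolayers, abiraterone acetate can raise alamarBlue fluorescence dose-dependently while cell number stays flat or falls slightly, though the mechanism is unsettled. Starved LNCaP grow slowly, so 50% more cells in 48 hours would be surprising, although a glance could miss it. Your blank excludes direct chemistry with the dye, but not an effect that needs living cells. Docetaxel lowers signal and cell number together, so it doesn't validate the dye for abiraterone.

Use one plate to confirm this, reading alamarBlue and then counting Hoechst-stained nuclei in the same wells. Include stripped-serum vehicle and all three doses, each with and without 10 µM enzalutamide, plus wells given abiraterone only when the dye goes in. Subtract blanks, express both readouts as fractions of vehicle, and divide fluorescence by count. A ratio consistently above one means more reduction per cell.

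- If the signal rises without more nuclei, report increased reducing activity per cell. A rise in the last-minute wells points to an acute effect on dye reduction. Switch to counts or a DNA assay such as CyQUANT, since MTT and similar assays could share the problem.
- If nuclei do increase and enzalutamide blocks it, growth is probably driven through LNCaP's promiscuous T878A androgen receptor, which a steroidal drug or its metabolites could stimulate. Confirm by measuring PSA.

Either way, I'd change the positive control. Abiraterone mainly blocks androgen synthesis, and LNCaP in stripped medium have little for it to block. Use 0.1 to 1 nM DHT with and without 10 µM enzalutamide for five to six days, refreshing halfway. Read that by counts or DNA too, because enzalutamide can also inflate alamarBlue. If you only need to show that the assay detects inhibition, docetaxel already does that.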